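Difference spectra are meant to reveal which pigments a mutation changes in a photosystem. But loosely attached carotenoid survives purification unevenly and looks like a change within the complex, until another gentle gradient removes it.

Phage uptake assays are meant to count particles inside mammalian cells. But phage clinging to a surface sugar get counted too, unless they are displaced with a soluble form of that sugar. Both methods mistake proximity for membership.

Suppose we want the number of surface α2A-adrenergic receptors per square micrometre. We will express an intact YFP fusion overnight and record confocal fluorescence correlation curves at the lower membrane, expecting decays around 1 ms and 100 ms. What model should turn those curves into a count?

Again we sample beyond the boundary we care about, so outsiders join the tally. Our equivalent of stray pigment or clinging phage is receptor inside the cell, within the 2 µm depth of the focus. Dismiss its fluctuations as blinking and the surface count comes out high.

Intracellular, membrane-bound receptor can produce the 1 ms decay without any free YFP. No wash will remove it, so the model must include it. Add fast 3D diffusion to slow 2D diffusion, and multiply by a photophysics term starting near 5–10 µs. Before counting from the slow component, double the pinhole diameter: the fast time should lengthen if it reflects diffusion.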